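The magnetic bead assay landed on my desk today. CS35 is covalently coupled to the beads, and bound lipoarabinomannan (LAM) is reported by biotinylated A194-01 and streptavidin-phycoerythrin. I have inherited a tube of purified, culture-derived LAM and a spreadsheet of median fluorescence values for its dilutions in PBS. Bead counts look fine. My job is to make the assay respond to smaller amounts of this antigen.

I could raise the detector gain, but that amplifies background as well. What the antibodies can reach matters more. Succinate and other esters probably conceal many of LAM's terminal epitopes, and they will be there on a bead just as in a well.

Gentle base hydrolysis should clear them. It will take the anchor's fatty acids too, which would worry me if LAM had to adsorb to the beads. Mine catch it by its sugars, so I expect no net penalty.

I will incubate one portion in 0.25 N NaOH at 37 °C, sampling at 30, 60 and 120 minutes, then neutralize each sample with equimolar acid and desalt. A mock portion gets acid and base already combined. After matching recovered carbohydrate, I will run complete twofold curves, divide the mock EC50 by each treated EC50, and adopt the earliest time giving the full effect.

On plates, this pair should saturate with roughly a tenth as much antigen. That figure is unverified on beads, so my curves must decide. I will also calculate each detection limit from the blank mean plus three standard deviations.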